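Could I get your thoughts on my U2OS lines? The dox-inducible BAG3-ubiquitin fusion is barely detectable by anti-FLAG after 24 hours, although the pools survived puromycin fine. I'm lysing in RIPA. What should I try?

My best bet is that the fusion is being degraded or lost to the RIPA pellet, since BAG3 travels with aggregates and autophagy cargo. Puromycin survival only shows that the resistance marker works.

I'd induce with 1 µg/mL fresh dox for 24 hours, alongside an uninduced well and a FLAG-positive control, and test these together:

- For insolubility, compare RIPA supernatant and pellet with cells lysed in hot 2% SDS. If the signal appears, switch to denaturing lysis.
- For turnover, add 10 µM MG132 or 100 nM bafilomycin A1 for the last four to six hours. If either helps, use a short treatment before harvests. Check that the ubiquitin is K48R, since lysine 48 may seed chains that send the fusion to the proteasome. If it's wild type, make K48R and compare, especially if MG132 helps.
- For conjugation spreading the signal into a smear, blot the whole lane and compare a nonconjugating ΔGG version. A dox-dependent smear is good news for a trap.
- For poor induction, stain for FLAG. Rare bright cells call for sorting or cloning. If none stain, check the transcript and confirm that the cells have rtTA.

Probe with anti-BAG3 too. If FLAG sits on an N-terminal ubiquitin, or follows ubiquitin's C-terminus, deubiquitinases can separate it from BAG3, so check your map.

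If the transcript is induced but protein stays scarce even with K48R, try the ubiquitin I44A variant to reduce recognition by ubiquitin receptors, with FLAG-BAG3 alone for comparison. I44A can also impair conjugation, so recheck the ladder.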